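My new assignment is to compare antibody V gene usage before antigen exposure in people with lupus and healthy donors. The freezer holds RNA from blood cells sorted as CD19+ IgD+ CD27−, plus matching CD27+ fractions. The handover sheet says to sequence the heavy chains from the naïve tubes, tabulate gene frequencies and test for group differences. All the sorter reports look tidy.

Those reports show that the cells match the sorting markers, which cannot tell me whether they have met antigen. Stray memory cells would bring an already selected repertoire into my table.

How likely is that? Gating CITE-seq data by computer can leave roughly 30% memory cells, with the amount depending on disease. For reasons nobody has established, fluorescence sorting looks considerably better. The evidence is thin and varies by lab, so my own reads must decide.

I need enough V region coverage to count mutations against germline in each sequence. I will collapse duplicate reads, record isotypes and compare each donor's mutation distribution with their CD27+ fraction. Heavily mutated IgM counts as suspect, while a stray substitution or two is inconclusive. If the suspect share differs between groups, I will calculate gene usage with and without those sequences.

I would request narrower CD20, CD21 and CD24 gates only after finding contamination. Their support is purely computational and excludes lupus, and I would lose cells while still having to check for disease confounding.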